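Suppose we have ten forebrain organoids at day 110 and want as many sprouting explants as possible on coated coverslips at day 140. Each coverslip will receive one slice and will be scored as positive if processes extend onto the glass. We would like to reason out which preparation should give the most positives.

A positive requires three successive events, so the expected count is

Y = N × V × A × S.

Here N is the number of slices, V the fraction with a viable rim, A the fraction of those that attach, and S the fraction of attached slices that sprout.

Necrosis arises where oxygen and nutrients fail to reach, at the centre. It largely spares the rim, and the dead material tends to fall out, leaving a ring capable of outgrowth. Keeping organoids whole therefore costs little in V or S.

Slicing at day 110 protects the centre, which the score does not require. It also imposes weeks of floating, when even days can sharply reduce A. As A approaches zero, so does Y, however healthy the tissue.

It follows that we should protect A. Keep the organoids intact until about day 135, cut at 200–250 µm, allow 1–3 hours in the incubator, and plate every slice with a sound rim immediately.

How quickly A declines has not been quantified. To estimate it, plate sibling slices after different delays and count those still anchored two days later.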